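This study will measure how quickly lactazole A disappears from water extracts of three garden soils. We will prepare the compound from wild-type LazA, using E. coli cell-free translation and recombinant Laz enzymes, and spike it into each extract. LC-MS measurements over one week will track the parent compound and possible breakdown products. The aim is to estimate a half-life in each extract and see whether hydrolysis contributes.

The spike will be made in a single reaction containing every enzyme from time zero. Azole-first preparation would compromise the study. It gives a macrocycle 18 Da too heavy when dehydratase and LazC follow together, which could be mistaken for hydrolyzed lactazole A. When LazC follows separately, the main product is 18 Da too light.

Each 2.5 µL of translation product will receive 12.5 µL of 50 mM Tris, pH 8.0, containing LazB, LazC and LazF (2 µM each), LazD and LazE (1 µM each), Streptomyces tRNA-Glu (10 µM), its synthetase (1 µM), ATP (5 mM), MgCl2 (10 mM) and DTT (1 mM). About 16 hours at 25 °C gives native product with under 1% of those analogs.

Before spiking, we will confirm that the doubly charged m/z 701.20 peak elutes and fragments like authentic material, and that 692.20 and 710.20 are negligible. Later signals will be judged against that baseline. Only batches passing this check will be used, and half-lives will be fitted to the native peak alone.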